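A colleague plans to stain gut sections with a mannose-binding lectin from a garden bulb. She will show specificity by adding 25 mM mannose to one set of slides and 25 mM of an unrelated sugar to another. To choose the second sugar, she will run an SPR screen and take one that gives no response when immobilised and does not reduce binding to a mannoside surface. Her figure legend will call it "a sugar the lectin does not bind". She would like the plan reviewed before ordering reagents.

The screen will show whether a candidate blocks the sites that hold the mannoside, but her legend claims more than that. A sugar can sit in a separate pocket, leaving the reporter undisturbed, and that pocket can reject the immobilised form. This happens in the fucose-binding lectin PHL, where galactose looks inactive in both tests yet binds about as tightly as fucose when free. Nobody knows how widespread such pockets are, so a control that rests on non-binding needs a direct measurement. I would add isothermal titration calorimetry as follows.

1. Dialyse the lectin into the staining buffer and dissolve the sugars in the same dialysate.

2. Load 50 µM lectin and deliver twenty 2 µL injections of 20–50 mM sugar at 25°C. Run mannose first to show that the preparation is active, and then run each candidate.

3. Inject each sugar into buffer alone and subtract those heats.

4. Fit Kd, adjusting concentrations so that the titration finishes severalfold above it. Where binding is too weak to define the stoichiometry, fix that at several plausible values and confirm that Kd hardly moves.

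5. Rerun any flat titration at another temperature, since binding sometimes produces very little heat. Two flat runs mean no detectable binding over the range covered. Because sugar is diluted in the cell, she will need a stronger syringe solution to extend that range to 25 mM.

6. For each fitted Kd, calculate occupancy on the slide as [sugar]/(Kd + [sugar]).

The last step matters because she is using so much sugar. At 25 mM, a Kd of 1 mM means about 96% occupancy, and even a Kd of 50 mM means a third. She should drop any candidate with appreciable occupancy and stain with one that shows negligible binding at the concentration on her slides.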